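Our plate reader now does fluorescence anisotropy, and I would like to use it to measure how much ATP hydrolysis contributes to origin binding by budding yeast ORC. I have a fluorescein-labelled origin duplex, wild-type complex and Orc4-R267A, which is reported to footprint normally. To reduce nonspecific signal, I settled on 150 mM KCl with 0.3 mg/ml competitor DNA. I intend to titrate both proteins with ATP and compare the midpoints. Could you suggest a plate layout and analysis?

Your buffer has three times the salt and nearly four times the competitor used for those normal footprints, which were obtained at 50 mM KCl and 0.08 mg/ml. In gel shifts under your conditions, ATP improves wild-type binding around sevenfold but leaves R267A binding weak. Wild type still binds well with ATPγS, so lost hydrolysis does not explain the weakness. Comparing your two midpoints would risk crediting hydrolysis with a separate effect of the mutation.

1. Make wild type with ATP versus wild type with ATPγS your main comparison. Leave out Cdc6 and Mcm2–7, whose hydrolysis the analogue also inhibits.

2. Titrate wild type and R267A on one plate with ATP, ATPγS and no nucleotide. Treat the nucleotide-free mixtures with apyrase before adding protein.

3. Add rows for an Orc1 Walker A mutant and for a duplex with a disrupted ORC site. These show unstimulated and nonspecific binding, respectively.

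4. Convert each anisotropy reading, r, to a bound fraction using (r − r_free)/(r_bound − r_free). Take r_free from probe alone and r_bound from the plateau of specific binding. This formula assumes that binding leaves the dye's brightness unchanged, so check total intensity.

5. Choose an ORC concentration below saturation and normalise to wild type with ATP on that plate. For each protein, divide binding with ATP by binding without it. A value near one means it has lost stimulation.

6. Compare the two ways of blocking hydrolysis. If R267A binds poorly where wild type with ATPγS binds well, base your conclusion on the ATPγS curve.

7. Measure ATPγS turnover if plates stand for long, because it is slowly hydrolysed. Matching curves also do not establish matching dissociation rates, which need a separate chase experiment.

The evidence for the defect comes from one origin, and the effects of salt and competitor have not been separated from assay format. Repeating your plate in the milder buffer will show whether the mutant is usable there.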